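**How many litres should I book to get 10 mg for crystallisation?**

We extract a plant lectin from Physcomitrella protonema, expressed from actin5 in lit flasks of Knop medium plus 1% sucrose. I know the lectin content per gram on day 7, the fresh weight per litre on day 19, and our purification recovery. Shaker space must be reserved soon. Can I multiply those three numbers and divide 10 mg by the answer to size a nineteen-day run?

**Accepted answer**

That calculation could leave you with a shaker full of moss and hardly any lectin. It assumes that day-7 content holds, but with 1% sucrose, actin5-driven product can all but vanish during the following two weeks. Switching to glucose also risks most of the product, without compensating growth.

Fix the medium before booking. Run a sugar-free pilot with and without 10 µM 1-naphthaleneacetic acid, added early, using at least three flasks each. This auxin can boost production, whereas sugar depresses it, even though both encourage caulonema. Keep a sucrose set too if you want confirmation, as the effect is known from only one line and protein.

Sample repeatedly through day 19, always pairing content and weight from the same culture and day. Then calculate:

Litres needed = 10 mg ÷ (mg lectin per g fresh weight × g fresh weight per litre × fractional recovery).

Use the condition and harvest day giving the most lectin per litre, and add a margin for the spread between flasks. Recheck the peak if you change vessels.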